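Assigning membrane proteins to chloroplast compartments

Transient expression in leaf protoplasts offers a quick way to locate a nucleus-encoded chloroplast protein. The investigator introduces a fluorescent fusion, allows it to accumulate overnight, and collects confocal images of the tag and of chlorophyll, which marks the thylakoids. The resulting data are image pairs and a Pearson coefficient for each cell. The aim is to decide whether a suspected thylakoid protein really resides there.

These images arise from two successive events, import and thylakoid delivery. Customary dark incubation allows the first but can stall the second, so a thylakoid protein may appear stromal. Therefore, incubate sister plates for 12 hours at 22 °C during the donors' day, one under growth lights and one dark. The dark plate separates import from any delivery that needs light. If illumination raises chlorophyll correlation from around zero toward 0.7 while a stromal marker remains distinct, assign the destination from illuminated cells. Evidence is limited to one overexpressed protein, so compare both conditions for each candidate.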